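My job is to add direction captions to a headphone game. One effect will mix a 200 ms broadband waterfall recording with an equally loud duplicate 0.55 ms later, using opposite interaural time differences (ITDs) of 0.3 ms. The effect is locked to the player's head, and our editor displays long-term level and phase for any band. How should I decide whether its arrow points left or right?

Head turning would normally complicate a caption, but this sound moves with the head.

What matters more is that a signal is being added to a shifted version of itself. That makes a pattern of reinforcement and cancellation, so a local reading may report only where I happened to look. A time-averaged display has another weakness, since it treats all instants alike and a perceiver may not.

With these settings, the lead-side ear has a notch near 590 Hz. If I inspected the customary 500–750 Hz region, I would confidently point the arrow at the lag. Yet around 1.2 kHz the level advantage goes to the lead, and the phase display would not break the tie. My caption could well contradict what players hear.

For flat noises with 0.25 ms ITDs, the behavior is known. A delay equal to the ITD gives level differences that agree across frequency, and the image goes to the lag. Once they alternate, it goes to the lead, even against a large low-band difference. The overlapping portion adds to that preference, possibly because listeners take timing mainly from rising envelopes in each band. A waterfall at another ITD makes this only a good guess.

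I'll plot both ears' levels over the full spectrum to confirm the alternation, and provisionally point the arrow at the lead. Then I'll have listeners judge the actual effect without captions, mixed at random with its channel-swapped version. The arrow stays only if their answers follow the leading side.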